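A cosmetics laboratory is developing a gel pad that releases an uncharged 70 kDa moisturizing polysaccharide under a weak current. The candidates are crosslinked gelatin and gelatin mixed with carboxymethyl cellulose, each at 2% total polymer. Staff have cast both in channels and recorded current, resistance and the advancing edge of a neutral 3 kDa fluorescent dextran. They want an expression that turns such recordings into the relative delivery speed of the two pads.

Begin with what moves the edge. A current I through a channel of resistance R and length L produces a field E = IR/L. That field drives liquid through the gel, carrying dye that also diffuses. Observing for equal periods with and without the field lets us approximately remove diffusion:

μ = (v_on − v_off)/E.

The camera sees only dye, however. Let m be the liquid's mobility and h be the factor relating tracer motion to liquid motion. In a given medium,

μ(gel, size) = m(gel) × h(gel, size).

Sieving could push h below one. Exclusion from narrow, slow pores could push it above one. These mechanisms are unverified, but the algebra does not depend on them.

Dividing the charged gel's mobility by the plain gel's gives

ratio(size) = (m_charged/m_plain) × h_charged(size)/h_plain(size).

The obvious analysis cancels the h terms. Yet gels with the same polymer content can have different pores, so nothing guarantees that cancellation.

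Now define S = μ_large/μ_small within each gel. Here m really does cancel, and substitution yields

ratio_large = ratio_small × S_charged/S_plain.

From 3 to 70 kDa, S can be near one half in crosslinked 2% gelatin and near one and a half when polyacrylate replaces some gelatin. Because the trends oppose each other, the multiplier is then about three. This rests on scant evidence, with mixed findings across laboratories, so S must be measured afresh for both pad materials.

The procedure follows from the equations. Run 3, 10 and 70 kDa neutral dextrans in the pad's own liquid, with a minimum of three channels per gel for each. Calculate E and μ channel by channel, rechecking resistance in long runs for a rise that might indicate polymer loss. Plot μ against size, accepting either slope, and examine tracer charge if it rises. Use the 70 kDa ratio to compare the pads. The 3 kDa ratio can substitute only when the S values are equal within error, and a μ that changes with size should never be reported as the liquid's mobility.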